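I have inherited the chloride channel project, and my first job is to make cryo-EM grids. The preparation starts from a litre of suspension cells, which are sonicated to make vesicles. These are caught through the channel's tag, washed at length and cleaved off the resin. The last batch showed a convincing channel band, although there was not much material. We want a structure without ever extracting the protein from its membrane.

With so little sample, I am tempted to concentrate and freeze. But washing does not guarantee usable contrast. Protease, leftover proteins and tiny fragments probably contribute a haze, and a spin filter would enrich whatever exceeds its cutoff. I need size exclusion before making grids. The vesicles will simply run in the void, which is useful because the smaller material will lag behind.

Working at 4 °C, I will reduce the eluate to 0.5 ml in a 100 kDa filter, spin for 2 minutes at 10,000g, and load a Superose 6 Increase 10/300 equilibrated in elution buffer. I will pool the void at roughly 8.5–9 ml, bring it to about 30 µl and freeze at once. If recovery is poor, I will look for very small vesicles in later fractions.

A towering void peak will not prove that the input was clean, since scattering exaggerates vesicle absorbance. Support for this step is only qualitative, so I will also freeze some input, match vesicle concentration and ice thickness, and compare contrast, distribution and class averages.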